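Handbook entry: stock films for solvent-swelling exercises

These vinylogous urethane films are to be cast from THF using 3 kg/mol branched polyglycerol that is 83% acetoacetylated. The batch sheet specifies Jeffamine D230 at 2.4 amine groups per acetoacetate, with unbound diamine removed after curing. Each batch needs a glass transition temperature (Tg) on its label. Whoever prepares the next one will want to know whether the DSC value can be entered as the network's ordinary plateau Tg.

Excess diamine lowers Tg in this polyglycerol when the diamine is 1,3-diaminopropane, at 2.4 or more amine groups per acetoacetate, and stripping does not undo it. This sheet specifies Jeffamine D230, which gives a plateau in the same polymer. Follow the sheet as written.

1. Dissolve 83 mg of polymer in 9.6 mL of THF. This supplies 0.48 mmol of acetoacetate at 0.05 M.
2. Add 0.576 mmol of Jeffamine D230. Each molecule carries two amine groups, so this gives the specified feed of 2.4.
3. Cast in a 5 cm Teflon dish and leave overnight at room temperature, so that the solvent evaporates and a film forms.
4. Cure under vacuum for 1 hour at 85 °C to drive the condensation forward.
5. Remove unbound Jeffamine by Soxhlet extraction with ethanol and dry the film, so that the measurement reflects the network alone.
6. Run DSC at 10 °C/min and use the second heating, because the first erases thermal history. Enter that value on the label as the plateau Tg.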